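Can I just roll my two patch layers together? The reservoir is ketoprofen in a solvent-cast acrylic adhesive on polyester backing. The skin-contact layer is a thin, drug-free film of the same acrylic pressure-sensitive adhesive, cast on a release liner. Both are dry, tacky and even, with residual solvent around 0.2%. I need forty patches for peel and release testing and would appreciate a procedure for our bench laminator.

A layered patch comes off in one piece only if its layers hold each other more firmly than they hold the skin. That becomes a problem when a platinum-cured soft silicone gel is cured separately and laid on acrylic. The gel bonds poorly and can stay behind, so it is better coated as a liquid and cured on the dried matrix.

Your contact layer, however, is the same pressure-sensitive acrylic as your reservoir. Two tacky films of that adhesive wet each other and bond well under pressure, so go ahead and laminate them.

1. Punch and weigh discs from both films. Subtract the mass of the backing or liner, and divide by area to record each coat weight.
2. Lay the reservoir flat with its adhesive upward. Remove any protective sheet just before use, and keep dust and fingers off the surface.
3. Align the contact film along one edge, adhesive against adhesive, leaving its casting liner on the outside.
4. Feed the pair slowly through the rollers at room temperature. Use firm, even pressure and let contact advance from one edge so that air escapes.
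5. Rest the laminate flat overnight to let the bond build.
6. Cut your forty patches, avoiding edges, wrinkles and bubbles. The casting liner can remain as the final liner if it lifts cleanly.
7. Apply a few spare pieces to a test plate and peel them, checking for residue and for lifting from the backing.
8. Measure drug content and release on the finished patches.

Ketoprofen will diffuse into the initially drug-free layer during storage, so the early part of the release curve may shift until the layers equilibrate. Record the time since lamination and compare patches of the same age.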